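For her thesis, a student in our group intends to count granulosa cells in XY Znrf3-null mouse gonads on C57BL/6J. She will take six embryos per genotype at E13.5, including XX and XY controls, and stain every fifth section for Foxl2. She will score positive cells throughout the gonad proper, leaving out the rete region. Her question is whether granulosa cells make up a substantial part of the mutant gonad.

Her controls are sound, but her count risks overstating granulosa differentiation. Supporting-like cells are greatly expanded in this mutant and express extra Foxl2, probably because raised WNT signalling diverts other cells into that fate. Omitting the rete may not remove them all, as their marker Pax8 also rises at the poles, although other cells could contribute that signal.

She should expect these cells and measure how much they matter. That means Foxl2/Pax8/Sox9 RNAscope on a few mutant and control gonads, with a negative-control probe to confirm that weak Pax8 is distinguishable from background. Within her scoring region, she should divide the Foxl2-positive cells carrying Pax8 by all Foxl2-positive cells. Dim cells belong in that numerator, because the supporting-like cells richest in Foxl2 are the poorest in Pax8.

The thesis should call the counts marker-defined, since Pax8 flags ambiguous cells without proving their identity. If the population remains substantial without them, she can keep her original count. If her claim depends on them, she should try co-staining all her samples and presenting Foxl2-positive cells with and without Pax8 separately.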